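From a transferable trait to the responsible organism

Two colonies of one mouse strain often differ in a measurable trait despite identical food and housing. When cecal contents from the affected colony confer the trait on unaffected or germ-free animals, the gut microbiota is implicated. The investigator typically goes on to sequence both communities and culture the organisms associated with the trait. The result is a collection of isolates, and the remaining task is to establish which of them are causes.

The outcome depends chiefly on the choice of recipient. Unaffected and germ-free mice seem proven by the transfer, but whole contents supply their own supporting community. An isolate may need other species that neither recipient carries, and it will then appear inactive. The preferred recipient is an affected-colony mouse that has lost the trait through antibiotic treatment, because the supporting species may persist or recover there.

Begin by piloting drugs, for example vancomycin at 0.25 g/L in drinking water for two weeks. A suitable drug abolishes the trait and, as judged by sequencing, depletes the candidates while sparing other residents. One that eliminates partners can conceal a driver. Next, establish that suppression outlasts the entire assay after withdrawal. Where no drug does this, the design is unsuitable. Pools and leave-one-out mixtures are then tested in unaffected mice, and negative results for single isolates remain inconclusive.

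For the screen, withdraw the drug and gavage each group with one isolate on eight consecutive days. Prepare each day's dose by pelleting 10 mL of a 48-hour anaerobic culture and resuspending it in 1 mL of saline. Each mouse receives 200 µL. Any diet or challenge follows.

All controls come from the affected colony. Saline-dosed untreated animals define the full trait, and saline-dosed treated animals define the baseline. In further treated groups, an unrelated commensal tests specificity and the pooled isolates test the adequacy of the collection. Each isolate is compared with the baseline and summarized as follows:

Fraction restored = (isolate − baseline) / (untreated − baseline)

Sequence feces too, as active isolates tend to shift the community back toward its original composition. Several relatives may be active while another is not.

Finally, test hits in germ-free and unaffected mice to learn whether they act alone. A failure does not cancel a hit. Experience with the method is limited, and poor engraftment can resemble a lack of partners, so measure colonization before interpreting such failures.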